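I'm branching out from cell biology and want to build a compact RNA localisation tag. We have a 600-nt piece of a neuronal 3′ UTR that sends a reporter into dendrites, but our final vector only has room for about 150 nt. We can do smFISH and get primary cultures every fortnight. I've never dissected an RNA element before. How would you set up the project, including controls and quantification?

Start with overlapping fragments that already fit your vector, and make matching deletions in parallel. The fragments tell you what is sufficient, and the deletions tell you what is necessary.

1. Check conservation and predicted folding across the 600 nt, and avoid placing boundaries inside conserved hairpins.

2. Make seven tiles of about 150 nt, staggered by 75 nt, plus four 150 nt deletions from the parent. Put each at the same position in your reporter's 3′ UTR, keeping the promoter and polyadenylation signal constant.

3. Include the full element, the reporter without an insert, and an unrelated 150 nt insert in every culture. Use untransfected cells to measure probe background.

4. Pilot those controls first, using the culture age and delivery method that already work. Keep expression modest, since abundant RNA spills into dendrites. Use 30 to 48 probes against the reporter coding region so that every construct is detected equally, with MAP2 staining to identify dendrites.

5. Image 15 to 20 neurons per construct, blinded, and confirm hits in at least three independent cultures. Count spots in a fixed window, such as 50 to 150 µm from the soma, and normalise to somatic signal. Treat cultures as your replicates. Also plot dendritic counts against somatic expression, because a fragment that merely stabilises RNA can masquerade as a localisation element.

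6. Trim the best tile in 20 to 25 nt steps, then substitute 10 nt blocks to find the critical positions. An inactive mutant makes your best negative control.

7. Validate the tag in the final vector with its real cargo, checking protein output too, since localisation elements can repress translation.

If no tile works alone, use the deletions to identify separate regions worth joining. If they point to just one region, try moving each end of its tile separately in 10 nt steps, including shorter versions. An element that depends on structure may misfold with one pair of ends and work with another, even when the predicted fold looks fine. If a short element works weakly, try two or three copies. Allow roughly four to six months, and fix spare coverslips from every culture so that a failed hybridisation doesn't cost you a fortnight.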